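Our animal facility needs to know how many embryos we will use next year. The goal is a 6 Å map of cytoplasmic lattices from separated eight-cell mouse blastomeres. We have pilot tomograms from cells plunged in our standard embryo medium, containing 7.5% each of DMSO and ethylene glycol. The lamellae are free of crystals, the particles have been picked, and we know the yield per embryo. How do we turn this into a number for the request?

Each subtomogram records a faint difference between protein and solvent, buried in noise. Averaging N aligned copies raises the signal-to-noise power in proportion to N, while imperfections such as misalignment weaken signal power at resolution d by exp(−B/2d²). Reaching d requires their product to cross a fixed threshold. Taking logarithms gives

1/d² = (2/B) ln N + c.

The required particle count thus grows exponentially with B, and B depends partly on sample preparation. Cryoprotectant weakens contrast and hence alignment. Your pilot contains about three times what isolated blastomeres need, an excess that crystal-free lamellae cannot reveal. Extrapolating from it could inflate the animal request, so settle the dose first.

1. Prepare fresh blastomeres. Give them three minutes in KSOM with 1.75% of each agent, followed by three minutes with 2.33% of each. Space them out on the grid, blot for about six seconds and plunge, aiming for ten minutes or less from the start of dissociation.
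2. Confirm the threshold on your freezer by trying final doses above and below this. Expect 2.33% to vitrify and 1.75% to fall short. Adopt the lowest dependable dose.
3. Collect a new pilot at that dose, with the milling and imaging setup you will use next year.
4. Refine particle subsets of increasing size and measure each resolution from independent half-maps.
5. Fit 1/d² against ln N. The slope is 2/B.
6. From a point (N₀, d₀) on the line, calculate N = N₀ exp[(B/2)(1/36 − 1/d₀²)] for 6 Å, with B in Å².
7. Divide N by the usable particles per embryo, including embryos lost in preparation when you calculate that yield.

The saving from lower cryoprotectant alone has not been established, so do not apply a guessed discount to the old pilot. You can measure it by fitting both datasets, provided thickness, imaging and processing match.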